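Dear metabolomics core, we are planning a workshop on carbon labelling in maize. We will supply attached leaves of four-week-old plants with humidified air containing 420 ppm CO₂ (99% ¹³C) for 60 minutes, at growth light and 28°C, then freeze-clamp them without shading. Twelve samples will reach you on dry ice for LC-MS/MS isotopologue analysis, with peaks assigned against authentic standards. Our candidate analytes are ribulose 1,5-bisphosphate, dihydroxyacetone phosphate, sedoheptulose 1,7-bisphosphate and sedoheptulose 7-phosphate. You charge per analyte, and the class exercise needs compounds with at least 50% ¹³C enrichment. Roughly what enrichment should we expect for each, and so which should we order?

Calvin cycle pools turn over in seconds to minutes, so an hour should bring the active ones close to their plateau. In maize the label first passes through C4 acids, and slowly exchanging malate and recycled sugars dilute it somewhat, but hardly to 50%. Clamping without shading protects these short-lived pools, and dry ice should preserve them.

What I am taking on trust is that everything extracted belongs to the active pool. The instrument averages over the whole leaf, whereas the complete cycle runs in bundle sheath chloroplasts. A compound could label fully there and still read low if much of it sat idle elsewhere. Authentic standards would confirm its identity without revealing that.

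Ribulose bisphosphate is made and consumed essentially within the cycle, so I see little room for a dominant idle pool. Dihydroxyacetone phosphate is spread across both cell types, but its large pool shuttles rapidly between them. Sedoheptulose 7-phosphate is usually fairly abundant and exchanges carbon through reversible transketolase reactions, so it should follow closely.

Sedoheptulose bisphosphate is harder to clear. Its active pool is small, and aldolase can also form it from triose phosphate and erythrose 4-phosphate outside the bundle sheath chloroplast, where there is little of its phosphatase to remove it. A modest sequestered or slowly exchanging amount could then dominate the extract. Aldolase exchange might label some of that, but need not renew the whole skeleton. Nor would well-labelled sedheoptulose 7-phosphate vouch for it, since a product reflects only the precursor that is actually turning over. With payment per analyte, I cannot justify that gamble.

Order ribulose 1,5-bisphosphate, dihydroxyacetone phosphate and sedoheptulose 7-phosphate, for which I am fairly confident of roughly 80–95% enrichment each. Leave out sedoheptulose 1,7-bisphosphate. It risks dilution by a poorly labelled pool, and my tentative estimate is 20–50%, though that shortfall is unproven for your plants.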